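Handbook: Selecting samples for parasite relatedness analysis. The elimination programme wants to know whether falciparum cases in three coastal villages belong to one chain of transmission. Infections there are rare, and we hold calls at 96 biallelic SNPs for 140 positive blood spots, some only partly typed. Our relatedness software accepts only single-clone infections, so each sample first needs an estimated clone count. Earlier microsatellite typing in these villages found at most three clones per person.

The usual approach is to run THE REAL McCOIL's categorical method with a generous maxCOI and keep samples estimated at one. However, at low transmission, a generous cap can give very high counts to single-clone samples with no heterozygous calls. Discarding those could remove links from the chain.

1. Set maxCOI to 3, with the starting value M0 no higher, because independent local typing supports that limit.
2. Tabulate each sample's missing, heterozygous and homozygous minor-allele fractions. Samples rich in missing or minor-allele calls are the most vulnerable, so question any high count with little heterozygosity.
3. Rerun with caps of 5 and 10 and different starting values, and compare the lists of single-clone samples. A homozygous sample whose count jumps is showing an artifact and should not be excluded for it.
4. Raise the cap if samples reaching it have heterozygosity supporting more clones, since a low cap hides complex infections.

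Support for this practice comes from simulations with known maxima, so file the reruns with the final list.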